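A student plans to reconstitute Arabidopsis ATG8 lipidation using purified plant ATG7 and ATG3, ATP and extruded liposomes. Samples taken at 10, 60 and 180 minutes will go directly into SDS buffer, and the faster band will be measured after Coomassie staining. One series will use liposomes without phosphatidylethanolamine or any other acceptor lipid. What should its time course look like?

The assay equates a position on a gel with a finished product. Where an unfinished or unrelated species can occupy that position, success is overcounted. Plant gene replacement offers an example: donor DNA inserted in the wrong place can give a PCR junction of exactly the right size, which may be one reason why some promising plants fail to pass on a replacement.

In this case, true conjugation should stay at zero without an acceptor, but the fast band might not. The first enzyme can still activate ATG8, and a band arising from that step could be mistaken for attachment to an unexpected lipid.

The specific reason for suspicion comes from LC3B, which ATG7 and ATP convert to a soluble AMPylated form able to co-migrate with LC3B-II. Its plant counterpart's mobility and abundance must be checked. The student should add a series without ATG3, because a no-ATP control eliminates intermediate and product together. Before adding SDS, she should pellet the liposomes at about 180,000 × g for 30 minutes, then run equal proportions of pellet and supernatant. A soluble fast band that persists without ATG3 but needs ATP would indicate AMPylation. Lipidation is the fast pellet band divided by all ATG8 in both fractions.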